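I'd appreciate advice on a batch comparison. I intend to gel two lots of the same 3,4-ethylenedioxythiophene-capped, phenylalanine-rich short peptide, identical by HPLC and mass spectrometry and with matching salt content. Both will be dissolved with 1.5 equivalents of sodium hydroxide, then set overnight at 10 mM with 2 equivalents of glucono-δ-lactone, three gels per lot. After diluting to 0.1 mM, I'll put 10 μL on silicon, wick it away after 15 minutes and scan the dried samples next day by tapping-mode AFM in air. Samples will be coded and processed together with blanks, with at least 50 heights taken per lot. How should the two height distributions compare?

Sodium hydroxide dissolves the peptide, and lactone hydrolysis then lowers the pH to drive assembly. Both also leave sodium gluconate behind, which could dry into particles. After dilution, however, only about 0.2 mM gluconate species remain, most of the liquid is wicked away, and the blanks should reveal any residue.

Dilution may loosen bundles, silicon may retain some fibres preferentially, and drying can flatten, bundle or even create them. These effects could appreciably separate dry heights from wet diameters. To create a difference between lots, though, they would have to act differently on the same molecule at the same concentration and salt content, processed together. That is unlikely.

The electron-rich thiophene cap could oxidise during the waits, but no oxidant is added, the acidity is mild, and both lots receive the same exposure.

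The two height distributions should therefore overlap closely, with similar medians and spreads, probably including a tail of thicker bundles. Any difference between lots should be comparable to that among the three gels within a lot. Agreement would show that the lots give equivalent dried structures under this preparation, without establishing fibre dimensions in the wet gel.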